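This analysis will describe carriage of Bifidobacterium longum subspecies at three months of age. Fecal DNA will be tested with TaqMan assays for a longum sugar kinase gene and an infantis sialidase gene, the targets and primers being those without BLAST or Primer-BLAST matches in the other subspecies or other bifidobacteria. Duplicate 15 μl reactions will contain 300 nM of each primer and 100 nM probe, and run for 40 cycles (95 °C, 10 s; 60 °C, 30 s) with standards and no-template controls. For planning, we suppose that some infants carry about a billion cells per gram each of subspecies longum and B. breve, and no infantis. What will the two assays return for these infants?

The reading depends on whether abundant longum or B. breve DNA could generate signal in the wrong assay. The two subspecies are closely related, and B. breve can carry a sialidase of its own. A false signal, however, would require both primers to bind in the correct orientation and close together, with the probe also binding between them at 60 °C. Sharing an enzyme activity does not supply those sequences, and these targets and primers were selected for having no matches in the other subspecies or other bifidobacteria. Discrimination therefore does not rest on a single mismatch that a large excess of template might overcome. Primer dimers and unrelated products will not ordinarily cleave the probe, even over 40 cycles. Cross-reaction is consequently unlikely to alter the result for these infants.

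Runs will be accepted when the standards are linear and the no-template controls remain negative. Concordant duplicates within the standard range will be converted to cells per gram, and samples without amplification will be reported as below the detection limit.

For these infants, the sugar kinase assay should be strongly positive, returning about 10^9 cells per gram, subject to extraction recovery, with no contribution from B. breve. The sialidase assay should show no amplification by cycle 40. They will be recorded as carrying subspecies longum, with infantis not detected.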